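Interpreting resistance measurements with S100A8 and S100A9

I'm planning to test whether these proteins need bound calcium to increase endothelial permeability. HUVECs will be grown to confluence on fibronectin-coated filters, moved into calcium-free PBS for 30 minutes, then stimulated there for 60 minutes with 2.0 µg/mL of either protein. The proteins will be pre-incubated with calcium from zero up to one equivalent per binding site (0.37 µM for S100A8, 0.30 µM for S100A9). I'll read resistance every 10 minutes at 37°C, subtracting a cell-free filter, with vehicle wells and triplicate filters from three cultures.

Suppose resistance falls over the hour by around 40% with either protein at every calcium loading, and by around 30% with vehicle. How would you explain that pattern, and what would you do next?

The vehicle wells are the place to start, because they show three quarters of the fall without any protein. Resistance depends on junctions held together by VE-cadherin, which needs extracellular calcium far above the submicromolar amounts you are adding. In calcium-free PBS, those contacts loosen within minutes and cells begin to retract, particularly if magnesium is also absent. Your baseline after 30 minutes is therefore probably already from a damaged barrier. Subtracting vehicle cannot tell you what the proteins would have done to an intact one.

Next, follow the added calcium. One equivalent per site fills the sites only if their concentration is well above the dissociation constant. S100 calcium affinities are roughly in the micromolar to hundreds of micromolar range, so at 0.30 to 0.37 µM almost all sites will be empty. Even protein loaded as a concentrated stock would release its calcium on dilution. Meanwhile, trace calcium from the buffer, residual medium and cells could easily reach several micromolar, swamping your whole titration. Every nominal loading thus presents essentially the same protein state.

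I would read the pattern as junction failure from calcium withdrawal, with a flat response because calcium occupancy hardly varied. The extra ten percentage points, if reproducible, may be a protein effect on injured monolayers, but they do not show calcium independence.

Next, I would test both proteins in medium or buffered saline containing glucose, magnesium and about 1.2 to 1.8 mM calcium, requiring a stable vehicle trace and using thrombin as a positive control. Since calcium-free protein would reload in that medium, test the binding requirement by comparing wild type with EF-hand mutants, checked for folding, loss of calcium binding and endotoxin. A resistance drop with wild type but not the mutants would support a need for bound calcium.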